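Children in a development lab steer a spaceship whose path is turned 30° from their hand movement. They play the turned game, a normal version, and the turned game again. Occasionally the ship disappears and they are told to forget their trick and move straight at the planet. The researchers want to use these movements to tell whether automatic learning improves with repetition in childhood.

Hand angle equals implicit adaptation, I, plus aim, A. A child who sometimes keeps the trick produces P ≈ I + λA on invisible-ship trials, where λ is the fraction kept. Subtracting games gives ΔP ≈ ΔI + λΔA. Remembered tricks make ΔA large early, so P can rise while I falls.

Therefore, have children report A before every movement and calculate I = hand angle − A. Confirm with a closing no-feedback block each time.

ΔI still includes suppression from the normal game's feedback. To isolate repetition, compare against first-time learners given equally long normal play.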